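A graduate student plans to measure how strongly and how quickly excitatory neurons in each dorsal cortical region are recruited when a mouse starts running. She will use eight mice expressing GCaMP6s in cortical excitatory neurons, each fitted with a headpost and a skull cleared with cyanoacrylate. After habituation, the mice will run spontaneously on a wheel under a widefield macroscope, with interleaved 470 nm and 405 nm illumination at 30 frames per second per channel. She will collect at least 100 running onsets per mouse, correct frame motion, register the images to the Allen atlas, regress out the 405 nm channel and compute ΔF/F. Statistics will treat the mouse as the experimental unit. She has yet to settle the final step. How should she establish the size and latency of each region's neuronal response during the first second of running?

Running changes the blood in the cortex as well as the firing of its neurons. Arteries can begin dilating within the first second, and hemoglobin absorbs both the excitation light and the green emission. The obvious analysis, averaging corrected ΔF/F around running onset, therefore depends on how well the correction works at that moment.

Several other worries are already covered. Motion correction handles lateral image shifts, a hundred onsets should suppress random noise, and treating the mouse as the unit avoids counting trials as independent animals. GCaMP6s is slow, so its latencies will trail spiking, but a delay broadly shared across regions still permits comparison.

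It is tempting to dismiss blood too, since she regresses out the 405 nm channel. However, violet light is absorbed and scattered differently from blue light and samples a somewhat different depth. One regression coefficient cannot generally correct for both blood volume and oxygenation when they follow different time courses. Nor is 405 nm perfectly independent of calcium. Whatever error remains is likely to repeat at every onset, so averaging will preserve it, and it may be consistent enough across mice to reach significance. Because vessels differ between regions, it could make one area look weaker or later than another.

How could she tell? Her GCaMP recordings alone cannot settle this, because the true neuronal response is unknown. In a mouse expressing ordinary GFP in the same cell population, however, the calcium response is zero by construction. Any onset response surviving the same processing estimates the artifact. I am confident that some will survive, though much less sure that it will be large enough to alter the regional ordering.

She should therefore add several GFP mice, prepared, imaged and analyzed identically, and judge each region's response against theirs. For every mouse, she should average onsets preceded by a few seconds of rest, taking size as the mean ΔF/F over the first second and latency as the time to half of that window's peak. Where the GFP trace is small beside the GCaMP trace, she can report these as the size and timing of the neuronal calcium response. Where the two are comparable, she should report the region as unresolved, since the two proteins respond differently to violet light and simple subtraction could mislead.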